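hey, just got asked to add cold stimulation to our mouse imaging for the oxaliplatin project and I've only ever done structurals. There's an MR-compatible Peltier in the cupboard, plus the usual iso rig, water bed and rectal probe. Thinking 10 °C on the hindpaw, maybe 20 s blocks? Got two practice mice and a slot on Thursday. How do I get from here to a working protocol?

Your 10 °C for 20 s is a sensible start. Use Thursday to get a repeatable response, and confirm first that your animal approval covers the stimulation.

- Bench-test the Peltier with a thermocouple at the contact surface, checking ramp speed and triggering. Then cycle it beside a phantom to catch artifacts.
- Tape the sole lightly against it and hold 30 to 32 °C between blocks. Measure paw temperature too, because an already cold paw shrinks the stimulus even when rectal temperature is 37 °C.
- With the core stable, slip a magnet-calibrated fiber-optic probe under the belly, over the water pipes. Bed heating alone can make that skin painfully hot, possibly dampening paw responses. Above about 39 °C, add a cover or warm air and turn the water down.
- Set up at 1.5 to 2% iso, then scan at about 1.1 to 1.3% with breathing monitored, since structural-scan depths suppress responses.
- Try gradient-echo EPI with TR 1 s, TE 12 to 15 ms at high field, 0.2 to 0.3 mm pixels and 0.5 mm slices.
- Record 60 s of baseline, then six blocks with 60 s rests, and repeat three times.

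Analyze the first mouse before starting the second, looking in contralateral hindlimb somatosensory cortex. If it's blank, try electrical paw stimulation as a positive control. If that works, improve contact or try 5 °C. If both fail, switch to medetomidine with 0.5% iso.

For the study itself, add a milder step around 15 to 20 °C, where oxaliplatin allodynia may separate the groups better.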